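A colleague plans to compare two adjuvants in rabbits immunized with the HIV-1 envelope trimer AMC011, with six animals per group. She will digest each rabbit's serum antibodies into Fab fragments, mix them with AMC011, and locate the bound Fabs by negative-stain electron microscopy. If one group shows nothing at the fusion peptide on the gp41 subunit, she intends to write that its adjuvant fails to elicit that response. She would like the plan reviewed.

The plan can show which responses are present, but it cannot support that sentence. In AMC011-immunized rabbits, mapping on AMC011 alone misses gp41 responses that the related AMC009 trimer reveals. A sizable minority of animals gain responses on the second trimer, so a whole group can look negative at a site that some of its members target.

She should prepare two separate complexes for every rabbit, one with each trimer. For each, she should incubate 15 µg of trimer with 1 mg of Fab overnight, purify by size-exclusion chromatography, and image. That means 2 mg of Fab per animal and twice the microscope time. Switching entirely to AMC009 would be a false economy, because it misses responses on the gp120 subunit and some on gp41.

She should then compare the adjuvants on each trimer and on the combined maps. Even the pair might leave something out, so the combined list is each rabbit's minimum repertoire. I recommend approval with AMC009 added, and with any remaining blank at the fusion peptide reported as "not detected with these probes."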